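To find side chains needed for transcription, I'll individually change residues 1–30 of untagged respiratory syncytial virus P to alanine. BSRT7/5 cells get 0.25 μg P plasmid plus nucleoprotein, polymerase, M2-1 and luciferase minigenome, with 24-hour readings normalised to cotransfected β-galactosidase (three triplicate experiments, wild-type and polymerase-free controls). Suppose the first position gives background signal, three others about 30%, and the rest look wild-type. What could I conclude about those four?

The first position needs separate treatment because its methionine codon is also the start codon. Changing ATG to an alanine codon prevents normal initiation, and your untagged construct has no upstream start to rescue it. Any downstream initiation would give, at best, a heavily truncated P. Background signal is therefore expected whether or not the methionine side chain does anything, and β-galactosidase won't reveal the problem because it only reports transfection and general expression.

The other three could also reflect reduced P abundance. Single substitutions in this largely disordered region are unlikely to destabilise the protein, though changes just after the start can affect translation or turnover. A western blot with an antibody recognising a region outside residues 1–30 would check that.

You could conclude nothing about the side chain at position 1, which is effectively a no-P control. To probe it, keep an initiating methionine and compare constructs carrying methionine or alanine immediately after it. The other three, if normally expressed, contribute to minigenome activity without being essential. I wouldn't call them transcription-specific, because this region chaperones unassembled nucleoprotein, and poorer encapsidation and replication would also lower luciferase. A replication-defective minigenome would help separate those effects.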